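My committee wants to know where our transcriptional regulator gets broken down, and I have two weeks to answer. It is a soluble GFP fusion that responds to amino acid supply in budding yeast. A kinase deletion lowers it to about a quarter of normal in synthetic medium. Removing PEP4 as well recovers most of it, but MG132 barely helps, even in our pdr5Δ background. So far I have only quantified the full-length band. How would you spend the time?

Spend the first week finding the recovered protein. Your blots would look the same whether Pep4 digests the regulator or merely sustains a nutrient signal that destroys it elsewhere. How often rescue is indirect is unknown.

Image wild type, both single deletions and the double with CMAC, scoring vacuolar and cytoplasmic fluorescence cell by cell in independent cultures. A vacuolar substrate should build up in the double mutant's lumen. The kinase mutant should show luminal GFP too, because the tag survives digestion. Blot for that remnant near 27 kDa and divide its signal by the sum of free and full-length GFP signals. Expect this fraction to exceed wild type and decline without Pep4 if delivery occurs.

In week two, compare phosphatase-treated and untreated extracts. Lost phosphorylation upon rescue points upstream of degradation. Validate MG132 with a known substrate, then chase the double mutant with cycloheximide, including untreated samples because the drug activates TORC1. Continued decay suggests another route.

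Tell your committee it is the vacuole only if accumulation and cleavage both support that answer.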